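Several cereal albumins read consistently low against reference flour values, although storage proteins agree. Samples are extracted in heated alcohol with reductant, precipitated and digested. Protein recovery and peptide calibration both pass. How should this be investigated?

Start with a mass balance across extraction and precipitation, because the albumins are probably being lost before digestion. Heated alcohol with reductant is designed for prolamins, and it can leave albumins denatured in the flour residue. Those that do extract, particularly small ones such as amylase/trypsin inhibitors and LTPs, may then stay in the precipitation supernatant. Neither check would notice, since storage proteins dominate recovery and peptide calibration only covers the measurement.

In wheat, mild buffer can recover more of these inhibitors, especially 0.19, 0.53 and the amylase/subtilisin inhibitor WASI. This may not hold everywhere, so compare each target in a parallel extract: 50 mg flour, twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature, pooled and vacuum dried.

Take the reference flour through in triplicate and measure the albumins in the usual pellet, the dried supernatant with washes, an aliquot of extract dried without precipitation, and the residue re-extracted in SDS or urea with reductant. Express everything per gram of flour.

If they are in the residue, first extract with bicarbonate, or twice with cold buffered 0.4 M sodium chloride, using about 1 mL per 100 mg. If they are in the supernatant, replace precipitation with drying and direct digestion. If neither accounts for the gap, suspect incomplete digestion of these disulfide-rich proteins, and try stronger reduction, alkylation and Lys-C before trypsin.

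Check also how the reference values were obtained, including moisture basis, since another method may not be comparable. If one protocol won't recover both classes, measure albumins in a separate bicarbonate or salt extract, and monitor recovery with an intact albumin spiked into the flour.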